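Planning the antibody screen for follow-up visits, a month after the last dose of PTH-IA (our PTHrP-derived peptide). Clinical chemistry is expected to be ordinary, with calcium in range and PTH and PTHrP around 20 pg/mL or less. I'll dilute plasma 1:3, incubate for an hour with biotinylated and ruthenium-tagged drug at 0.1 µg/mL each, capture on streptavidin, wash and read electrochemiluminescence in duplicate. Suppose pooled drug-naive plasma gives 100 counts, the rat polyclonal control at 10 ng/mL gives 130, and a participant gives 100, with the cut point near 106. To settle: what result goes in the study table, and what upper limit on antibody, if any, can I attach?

Let's put the ratios up first. The participant is at 1.00, the cut point at about 1.06 and the control at 1.30, so the assay responds and this sample sits at background.

Could native PTH or PTHrP occupy cross-reactive antibodies? At 20 pg/mL, each is roughly 2–5 pM, whereas 10 ng/mL of IgG offers about 130 pM of binding sites. Even perfect binding would block only a few percent, and we then add labelled drug at tens of nanomolar. Masking would need far higher hormone levels. Residual peptide drug should likewise be negligible after a month.

Can we convert counts into an antibody ceiling? Linear interpolation puts the cut point at roughly 2 ng/mL of control, but that rests on one concentration of rat antibody. Human antibodies with lower affinity or poorer bridging could need many times more to give the same signal.

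We enter “negative for anti-PTH-IA antibodies at screening, signal ratio 1.00, cut point about 1.06.” We can footnote that the assay detected 10 ng/mL of rat polyclonal control, stating whether that concentration is before dilution. The response is below that control-equivalent level, but we cannot attach an absolute upper limit on human antibody.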